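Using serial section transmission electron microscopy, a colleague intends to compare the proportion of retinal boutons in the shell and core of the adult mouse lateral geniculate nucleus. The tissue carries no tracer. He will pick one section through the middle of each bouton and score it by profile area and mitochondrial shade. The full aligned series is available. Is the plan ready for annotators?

The plan should use the whole series. In unlabeled serial blockface images of this nucleus in adult mice, interneuron dendritic terminals (F2 boutons) share a volume range with retinal boutons and sometimes have pale mitochondria. Those features therefore cannot prove retinal identity. Laboratories' results are mixed, and he is using another instrument, so he should test how much this matters in his sections.

In each region, he should choose fully contained boutons on triad-bearing dendrites and calculate the retinal fraction from pallor alone. An independent scorer should then follow every pale or ambiguous bouton from end to end, reassigning it as F2 if it both sends and receives synapses. A contact qualifies only with parallel membranes and vesicles docked on the sending side across two or more adjacent sections. If the change would alter his regional comparison, the first extra step worth trying is tracing the remaining candidates and removing any that arise from interneuron dendrites.

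I would approve the plan once it excludes boutons with incoming synapses and presents the surviving pale ones as putatively retinal.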